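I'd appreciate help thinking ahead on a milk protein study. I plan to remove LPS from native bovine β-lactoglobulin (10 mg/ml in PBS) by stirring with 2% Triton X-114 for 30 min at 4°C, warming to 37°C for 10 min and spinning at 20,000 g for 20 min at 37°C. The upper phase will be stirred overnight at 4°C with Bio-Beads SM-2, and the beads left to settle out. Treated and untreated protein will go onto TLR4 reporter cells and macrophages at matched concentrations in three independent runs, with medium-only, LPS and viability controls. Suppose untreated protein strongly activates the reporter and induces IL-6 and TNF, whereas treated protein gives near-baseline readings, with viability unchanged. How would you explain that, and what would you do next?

I'll start with capacity. Two percent Triton X-114 is about 20 mg/ml, against probably micrograms of LPS per millilitre at most, so detergent is in vast excess. At 37°C it is well above its cloud point of about 23°C. One extraction might remove roughly 90 to 99% of the LPS, which could readily bring the diluted protein near baseline.

Could I have unfolded an active protein instead? Nearly all of it would have to be altered to erase a strong response. Triton is mild and nonionic, and β-lactoglobulin is disulfide-stabilised and unfolds at around 70°C, so half an hour at 37°C makes that unlikely.

Then I wonder whether the beads could run out of capacity. The upper phase should retain roughly 0.2 to 1 mg/ml detergent, while the beads bind on the order of 100 mg per gram. A few tens of milligrams per millilitre should therefore suffice, and overnight is ample time. Dosing at, say, 100 μg/ml dilutes the remainder about another hundredfold. Unchanged viability doesn't exclude subtle suppression, but near-complete silencing of two cell systems by such traces is improbable. Matching concentrations measured after treatment also covers protein loss.

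My reading is that contaminating LPS caused the original TLR4 activity and most likely the cytokines, although other extracted bacterial lipids could have contributed to the latter. The protein itself has little stimulatory activity under these conditions. Next I would measure endotoxin before and after treatment, with spike recovery, and add a submaximal LPS dose to the treated protein, expecting about the same response as with LPS alone. A circular dichroism comparison would confirm the fold, and I would then use the cleaned protein for further work.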